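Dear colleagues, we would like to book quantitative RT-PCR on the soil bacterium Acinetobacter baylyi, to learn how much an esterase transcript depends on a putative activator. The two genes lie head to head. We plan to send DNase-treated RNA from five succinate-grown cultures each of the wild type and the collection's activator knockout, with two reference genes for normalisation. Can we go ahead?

Thank you for the details. Your conclusion would hang on a single inherited mutation, with no test of what it ought to leave working. One stretch of a molecule often serves two purposes, so damage aimed at one inflates its apparent importance. For example, a mutation used to stop the horse virus protein Rev from associating with itself also disturbs its localisation to the nucleus. RNA export then fails even for transcripts that need little self-association.

In your case, DNA assigned to the activator when the collection was made might also hold the esterase's promoter or start. If so, the transcript could collapse whether or not the activator regulates it. We can't tell from here, but it has a precedent in E. coli, where the Keio yqhC knockout is also missing the start of neighbouring yqhD.

Please find the primers used to construct your strain and place their homology arms on the wild-type genome. If the records are unavailable, sequence both cassette junctions. Check the replaced interval for the esterase's coding sequence, ribosome binding site, promoter and activator binding sites. If it misses them all, send the RNA. If it touches any, first rebuild the deletion inside the activator gene, leaving the intergenic DNA whole, and prepare your samples from the sequence-verified replacement.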